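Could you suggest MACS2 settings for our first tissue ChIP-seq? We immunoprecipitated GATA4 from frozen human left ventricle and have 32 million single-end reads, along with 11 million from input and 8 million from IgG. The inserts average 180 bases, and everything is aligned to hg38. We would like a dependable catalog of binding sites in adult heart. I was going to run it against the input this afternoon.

Plan on three runs, because your controls need testing before you rely on either. MACS2 measures enrichment against the larger of the genome-wide rate and the local rates. Supplying a control makes it the source of those local rates, in place of the ChIP's own 10 kb neighborhood. Yours are shallow, and where they underestimate the background, ordinary noise may become significant. You can end up with several times more peaks simply by adding the input.

1. Set `--nomodel --extsize 180` throughout. An automatic length estimate that comes out too short can swell the list by itself.
2. Using `-g 2.7e9 -q 0.05`, call once against input, once against IgG, and once with no `-c`. Change nothing else, and filter all three with the hg38 blacklist.
3. Tabulate the totals and overlaps. Be wary of a control that raises the total severalfold.
4. Rerun with `-q 0.01`, and also with `-g 2.45e9`. Big shifts mean that many sites sit near the threshold.
5. Inspect the common peaks and each run's exclusive peaks as separate sets, since good common peaks can carry a poor list through quality checks. Convincing sets rise clearly above their ChIP flanks and contain GATA motifs more often than random regions matched for length and GC content.
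6. Keep a control whose main effect is to remove artifacts or add convincing sites. If its additions are largely flat and lack motif enrichment, build the catalog from the no-control run, excluding sites where the control has an obvious pileup too.

Confirm that known targets such as NPPA survive, and publish all the totals. This behavior has been documented only narrowly, without bench validation of the disputed sites, so your input may well pass. Step 5 will tell you.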